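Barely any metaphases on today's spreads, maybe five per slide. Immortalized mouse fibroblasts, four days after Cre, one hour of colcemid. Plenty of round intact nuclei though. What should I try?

Most likely too few cells were in mitosis, since those round nuclei are interphase cells. Split the cells the day before so they're 50 to 70% confluent at harvest, and extend colcemid to three or four hours at 0.1 µg/mL. Much longer gives you more metaphases but shorter chromosomes.

Look at the dish before harvesting. If there are plenty of rounded cells, you're probably losing them during collection. Mitotic cells detach easily, so pool the medium and PBS wash with the trypsinized cells, or use a shake-off to enrich for them.

If few cells round up, Cre or loss of your floxed gene may have slowed proliferation. Run a no-Cre culture alongside, and ideally Cre-treated cells without the floxed allele. If only the deleted cells are affected, harvest at two or three days, once you've confirmed protein loss. Even SV40 large T lines can induce p53 targets and stop dividing if the deletion causes severe, sustained DNA damage, as TRF2 loss does. If that could apply to your gene, check Cdkn1a and Mdm2 by qPCR against the controls. If both Cre cultures suffer, reduce the Cre dose or exposure. If even untreated cells barely accumulate, try fresh colcemid.

Swelling is only the problem if you see tight clumps of condensed chromosomes. In that case, give them 15 to 20 minutes in 75 mM KCl at 37°C, then add fresh 3:1 methanol and acetic acid dropwise.

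If you still have today's fixed suspension, spin it down, resuspend in a smaller volume and drop more slides. That may give you enough to score.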